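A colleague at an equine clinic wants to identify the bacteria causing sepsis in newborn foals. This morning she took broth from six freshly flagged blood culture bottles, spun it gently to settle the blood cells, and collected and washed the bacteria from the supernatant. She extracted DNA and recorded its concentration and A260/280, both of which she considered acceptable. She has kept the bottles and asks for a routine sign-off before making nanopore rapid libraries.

**Review:** I recommend extracting again from the bottles, this time without removing the horse cells.

Incubation has already done the enrichment. In human blood cultures, roughly two-thirds of the sequence is microbial without any help. The most that depletion can multiply useful output by is 1/(1−h), where h is the host share of bases, and this comes to around 1.6. Meanwhile, even a simple preliminary spin can lead to extracts that quickly disable a flow cell. Carried-over contaminants are the suspected cause, though that is unproven. Her A260/280 readings cannot exclude the problem, because unusable DNA can still read near 1.8.

While the bottles are within about a day of flagging, she should transfer 1–1.5 mL from each directly into the QIAamp BiOstic Bacteremia protocol. The kit's own pelleting, bead beating and inhibitor removal all stay, but nothing comes before them. A negative control should go through alongside.

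Next she should measure concentration by fluorometry and record both absorbance ratios. An A260/230 below 2.2 or an A260/280 below 1.8 calls for a 1.8× AMPure XP cleanup and another reading. Extracts that remain impure must be left out, as one can damage the pores that all six depend on.

She can then barcode 200 ng of each. One MinION flow cell accommodates about 12 samples. She should run without adaptive sampling and remove reads that map to the horse genome before classification. If she later wants resistance genes, she needs bacterial bases totalling 25 times the genome size, together with conventional susceptibility testing.

These working cutoffs rest on limited experience with human cultures, and depletion does succeed in some hands. She should therefore treat this run as a pilot, following pore survival, measuring h and confirming species by culture. Only if horse DNA restricts coverage should she compare depleted and untreated portions on separate flow cells, judging by microbial bases per hour.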